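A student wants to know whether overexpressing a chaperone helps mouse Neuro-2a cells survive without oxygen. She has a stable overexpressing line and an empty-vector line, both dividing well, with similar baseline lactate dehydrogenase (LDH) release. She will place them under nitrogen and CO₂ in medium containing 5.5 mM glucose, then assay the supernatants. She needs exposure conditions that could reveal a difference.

Expose both lines in deoxygenated medium containing the full 10% serum, without starving them first. The reasoning starts from what releases LDH.

LDH escapes when membranes fail, which can follow a sustained energy deficit. Without oxygen, approximately:

Rate of ATP change = glycolytic supply − translation cost − other costs.

Serum raises the translation cost. Withdraw it to clean up the assay, and glycolysis may balance the budget, so both lines survive and look alike. By the same logic, 5 µg/mL cycloheximide should protect, as would the chaperone if it slowed translation. Measure protein synthesis if it helps.

Serum also adds its own LDH to every reading. Subtracting matching cell-free medium removes this, giving percent release = 100 × (sample − blank)/(maximum − blank). Each line and condition needs its own Triton-lysed maximum.

This mechanism is inferred, and the evidence comes from one human neuroblastoma line. Findings vary, with some non-neuronal tumour lines dying more in hypoxia when serum falls. First test Neuro-2a with and without serum, in hypoxia and normoxia, at 24, 48 and 72 hours, and select conditions giving partial injury.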